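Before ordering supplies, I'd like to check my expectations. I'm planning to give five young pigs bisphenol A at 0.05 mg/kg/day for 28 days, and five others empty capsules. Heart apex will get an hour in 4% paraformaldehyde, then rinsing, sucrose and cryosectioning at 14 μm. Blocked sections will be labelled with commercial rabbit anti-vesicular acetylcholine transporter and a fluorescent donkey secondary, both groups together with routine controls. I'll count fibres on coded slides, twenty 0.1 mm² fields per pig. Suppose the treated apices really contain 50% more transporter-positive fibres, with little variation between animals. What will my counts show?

I'll start with the transporter itself. It sits in the vesicle membranes of cholinergic axons, so unlike acetylcholine it won't be hydrolysed or diffuse away after collection. Paraformaldehyde anchors it, and rinsing and sucrose should leave it in place. Could an hour leave the centre underfixed? In an intact apex, yes, but pieces a few millimetres thick should be adequately preserved. To erase the difference, fixation would have to destroy most staining or be substantially worse in treated tissue, and neither seems likely with matched pieces.

Sectioning then turns fibres into short profiles. Some are missed and others cut twice, but with comparable depth and orientation this scales both groups similarly.

Next I wonder whether either antibody could stick to something else that gets counted. A constant false count would dilute the effect: if it equalled the true control count, a 50% rise would read as 25%. But that requires background resembling thin, beaded axons. Diffuse muscle staining and autofluorescent granules look different, while blocking limits sticking and omitting the primary exposes secondary binding. That control can't establish the primary's specificity, but I see no particular reason to expect abundant false fibres.

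Finally, ventricular cholinergic fibres are fairly sparse. Even at an illustrative two per field, though, your hundred fields per group would yield about 200 versus 300, well beyond counting noise.

So I expect your counts to show roughly 50% more transporter-positive fibres per field in treated pigs, give or take sampling scatter. I'd order as planned and trim the tissue thin before fixing.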